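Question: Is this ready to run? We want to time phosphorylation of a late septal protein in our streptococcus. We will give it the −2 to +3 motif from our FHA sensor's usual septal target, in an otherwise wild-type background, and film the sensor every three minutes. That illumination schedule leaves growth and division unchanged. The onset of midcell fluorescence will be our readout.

Best answer: Phototoxicity is the standard objection, but your normal growth and division answer it.

I would question the idea that copying a recognition sequence copies the interaction. The natural partner may owe its success to an additional surface or to offering most of the available sites, and neither travels with a short sequence.

Your usual target is still there, fully equipped, and the late protein may attract no detectable sensor. You would then be timing the wrong phosphorylation.

So it is not ready, because a motif graft alone cannot be trusted to redirect an FHA domain. Change the original phosphothreonine to alanine, confirm that the chimera is phosphorylated, and look for recruitment. If there is none, model the whole substrates, test outside contacts by mutating each partner and both, and consider transferring that surface too, or screening other domains. Both approaches are unproven, and your protein may simply offer too little accessible phosphothreonine. Start filming only when the signal requires the kinase and the new threonine, and retest if you restore the original site.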